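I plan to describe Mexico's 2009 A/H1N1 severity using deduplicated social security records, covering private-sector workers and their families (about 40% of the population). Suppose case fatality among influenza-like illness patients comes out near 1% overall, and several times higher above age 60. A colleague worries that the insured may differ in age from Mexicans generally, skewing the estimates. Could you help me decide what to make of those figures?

Coverage through employment could shift the age mix, and because fatality rises with age, that could shift the overall figure. But the scheme includes families, so it spans children through older adults, and the size of the effect is easy to bound.

Suppose, for illustration, that fatality is 0.8% below 60 and 4% above. If older people make up 5% of your patients, the overall figure is 0.96%. If their share nationally were double that, it would be 1.12%, and if half, 0.88%. Even a substantial mismatch leaves you near 1%. To double the estimate, people over 60 would have to make up about a third of patients, which is implausible for a country as young as Mexico in 2009, particularly with a virus that mostly infected younger people.

The comparison between age groups is safer still. Each rate is calculated within its own group, so having fewer older members widens that group's confidence interval without itself biasing its rate. Your colleague's concern therefore changes neither finding. You can show this briefly by weighting the age-specific case and death rates to the national population and reporting the standardised ratio beside the crude one.

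Keep the denominator explicit when you write it up. These are deaths among people who sought care and were recorded with influenza-like illness. Many mild infections never enter such records, so the risk per H1N1 infection would be far lower.

I would report that about 1 in 100 recorded influenza-like illness patients in this large insured population died, and that patients over 60 were several times as likely to die, giving counts and confidence intervals for each age band. That is a sound description of severity among patients reaching care.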